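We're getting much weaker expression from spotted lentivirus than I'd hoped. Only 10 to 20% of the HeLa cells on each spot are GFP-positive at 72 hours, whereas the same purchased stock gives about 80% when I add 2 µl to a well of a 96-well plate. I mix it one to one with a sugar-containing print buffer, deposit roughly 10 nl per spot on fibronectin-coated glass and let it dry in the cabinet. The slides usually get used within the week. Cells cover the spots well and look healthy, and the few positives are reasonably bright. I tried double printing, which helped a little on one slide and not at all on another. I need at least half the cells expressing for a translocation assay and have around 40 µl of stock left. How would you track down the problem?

Too little virus per cell is likeliest, followed by drying losses. Each spot gets 5 nl of stock, 400 times less than your well, and you need roughly three to seven times more effective dose.

1. Separate the causes in wells, comparing 0.5 µl of stock alone, with buffer, freshly dried with buffer, and dried a week earlier. If all work similarly, suspect dose or wash-off.
2. For dose, concentrate 20 µl about fivefold, use concentrated print buffer to limit dilution, and seed fewer cells.
3. For drying losses, use trehalose, keep slides on ice and seed the same day. Freezing printed slides can reduce transduction, so test one before storing them desiccated at −80 °C.
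4. For wash-off, suggested by positives between spots, try RetroNectin coating.

If you still fall short, buy higher-titre stock or score only GFP-positive cells across extra spots.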